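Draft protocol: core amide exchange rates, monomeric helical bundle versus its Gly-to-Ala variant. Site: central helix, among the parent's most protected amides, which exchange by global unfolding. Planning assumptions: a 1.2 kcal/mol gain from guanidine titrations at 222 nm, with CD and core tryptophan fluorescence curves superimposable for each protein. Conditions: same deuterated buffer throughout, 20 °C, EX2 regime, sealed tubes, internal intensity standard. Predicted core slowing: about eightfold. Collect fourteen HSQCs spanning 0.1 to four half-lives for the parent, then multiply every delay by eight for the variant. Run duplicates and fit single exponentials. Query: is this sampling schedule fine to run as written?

Does the factor of eight follow? At 20 °C, RT is about 0.58 kcal/mol. A gain of 1.2 kcal/mol lowers the unfolded population about 7.9-fold. Under EX2, amides that exchange by global unfolding should slow by that factor.

Could the titrations be reporting something besides global stability? CD alone might follow local helix melting. But core tryptophan fluorescence gives the same curve for each protein. That supports cooperative unfolding and makes a well-populated intermediate unlikely.

Could a rare opening escape both probes and take over in the variant? It could in principle. However, these are among the most protected amides, and the substitution stabilises their own helix. I would expect it to suppress local openings there too. A switch to EX1 also seems unlikely, since replacing a helical glycine with alanine usually maintains or speeds refolding.

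What about chemistry? The substitution changes intrinsic exchange at that residue and the next, by roughly twofold or less. Other amides are essentially unaffected. Heavy water can shift stability, but it should shift both proteins similarly. Could signal fade without exchange during the longer run? Sealed tubes limit evaporation and water uptake, and the internal standard corrects instrument drift. Nothing given suggests aggregation.

How much error can the schedule absorb? Suppose the stability gain is off by 0.3 kcal/mol. The true slowing would lie between about fivefold and thirteenfold. The last spectrum would then fall between roughly 2.4 and seven half-lives. Fourteen points in duplicate should still define a single exponential across that range.

I am fairly confident the variant will slow by about the predicted amount. Run the schedule as written.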